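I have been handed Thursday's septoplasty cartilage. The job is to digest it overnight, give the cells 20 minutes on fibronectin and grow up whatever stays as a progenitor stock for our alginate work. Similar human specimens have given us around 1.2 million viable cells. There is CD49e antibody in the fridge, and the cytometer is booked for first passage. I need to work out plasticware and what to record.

This cartilage comes from the nose, where roughly half of fresh cells can bind that quickly. If I assumed 1% progenitors, I would prepare for 12,000 cells, and the articular rate would suggest 120,000. My estimate should be 0.55 × 1.2 million, or 660,000, with a range of 420,000–840,000. At 5,000 cells/cm², the top end takes 168 cm², so I will reserve three T75s, plus control flasks. CD49e staining will not predict the yield. I will get that from input minus washed-off cells, backed by microscope counts.

Can I call so large a fraction progenitors? The cytometer cannot settle it, because culture raises CD44 and CD90 anyway. I must keep the unattached cells and an unsorted aliquot, expecting similar growth and no extra matrix from selection.

At equal passage, I will test all three for alginate glycosaminoglycan, collagens I and II, and three-lineage differentiation. The collagen picture is contradictory, as is whether unattached cells are multipotent. With thin evidence and mixed results elsewhere, I need several donors of my own. A real progenitor stock will also require low-density cloning and proof of sustained proliferation.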